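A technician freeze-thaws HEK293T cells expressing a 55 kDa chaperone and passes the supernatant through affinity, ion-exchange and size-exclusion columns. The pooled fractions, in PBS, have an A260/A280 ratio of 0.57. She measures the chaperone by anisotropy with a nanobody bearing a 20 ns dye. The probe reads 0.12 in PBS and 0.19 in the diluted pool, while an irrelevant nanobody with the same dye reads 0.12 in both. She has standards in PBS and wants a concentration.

A hasty answer would dismiss the rise as background from the cells and order a nuclease digestion that this sample does not need.

**Question 1. When would that concern be justified?**

It applies to crude freeze-thaw lysate, where soluble DNA and RNA remain after a hard spin. They may slow a long-lifetime probe by raising viscosity or binding its dye, mimicking target binding. Such lysate should be digested before anyone blames optics or sets a detection limit.

**Question 2. Does it apply to this pool?**

It does not. The material has passed through three columns, and an absorbance ratio of 0.57 is typical of protein with very little nucleic acid. The irrelevant nanobody also reads the same in sample and buffer, so there is no general slowing to remove.

**Question 3. How should she obtain the concentration?**

She should treat the rise as binding and use her PBS standards as usual. After confirming that 0.19 lies below saturation, she reads the concentration from the curve and multiplies by the dilution factor.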